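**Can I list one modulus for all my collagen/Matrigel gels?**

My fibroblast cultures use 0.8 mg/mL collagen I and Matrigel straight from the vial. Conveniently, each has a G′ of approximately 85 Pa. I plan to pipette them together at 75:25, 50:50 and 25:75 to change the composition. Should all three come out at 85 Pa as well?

**Accepted answer**

Measure each mixture itself before you quote any value. Cast at least three of each directly on the rheometer from a single Matrigel lot, wait 30 minutes at 37 °C, and record G′ at 1 Hz and 1% strain.

You will probably find little change with a quarter Matrigel, while the half and three-quarter Matrigel gels fall below both pure materials. Those two contain just 0.4 and 0.2 mg/mL collagen. Even the first of these dilutions weakens collagen by a factor of about four to eight. Fewer fibrils join up to carry load, and the Matrigel, itself diluted, offers too little reinforcement. As a loose guide, be ready to lose about half the stiffness at 50:50. Data across formulations are scarce, so your minimum may differ in depth and position.

Wherever a gel softens, you cannot credit fibroblast behaviour to ligands alone. You can avoid diluting the collagen by starting with a more concentrated stock and keeping its final concentration at 0.8 mg/mL. That series needs its own rheometry, because it could get stiffer.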